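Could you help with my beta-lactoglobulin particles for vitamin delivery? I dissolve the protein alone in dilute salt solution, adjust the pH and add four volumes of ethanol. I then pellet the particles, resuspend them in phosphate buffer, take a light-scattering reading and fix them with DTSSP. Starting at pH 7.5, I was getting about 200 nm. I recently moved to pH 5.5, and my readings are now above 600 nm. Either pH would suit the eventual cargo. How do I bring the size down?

Readings like yours arise when ethanol lowers protein solubility and molecules gather into particles, with charge repulsion helping to limit their growth. When DTSSP is present during that assembly, increasing its amount can also enlarge the particles, so I checked your order of addition. You take the reading before the sample ever meets DTSSP, which rules it out as the cause.

I would therefore make the standard pH correction. Beta-lactoglobulin has an isoelectric point a little above 5. At pH 5.5 it carries little net charge and aggregates readily.

1. Prepare replicate batches from one stock at pH 5.5, 6.5 and 7.5.
2. Hold protein concentration, salt, stirring and ethanol delivery constant.
3. Redisperse every pellet with identical sonication, and compare full size distributions in the same phosphate buffer.
4. Assay recovered protein, because greater charge can reduce yield as well as diameter.
5. Choose the pH that gives small particles with acceptable recovery, probably your original 7.5.

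Then fix the particles exactly as you do now, and confirm their size after the final wash.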